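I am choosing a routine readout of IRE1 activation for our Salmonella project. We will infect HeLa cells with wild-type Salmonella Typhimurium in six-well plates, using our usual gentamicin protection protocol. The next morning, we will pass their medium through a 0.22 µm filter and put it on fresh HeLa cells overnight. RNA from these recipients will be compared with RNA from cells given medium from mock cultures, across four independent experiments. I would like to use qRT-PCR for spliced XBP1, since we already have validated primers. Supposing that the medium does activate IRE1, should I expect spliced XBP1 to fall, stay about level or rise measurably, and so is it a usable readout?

Filtered medium carries more than whatever the infected cells secrete, so what matters is whether any of its contents could uncouple IRE1 from XBP1 splicing. The link is short: activated IRE1 cuts XBP1 mRNA itself, and ligation yields the junction your primers detect. HeLa cells perform both steps readily.

Gentamicin passes through the filter, and aminoglycosides can disturb mammalian translation at high exposure. However, maintenance concentrations enter these cells poorly, and mock cultures taken through the same protocol supply the same dose. The filter retains bacteria, so recipients should not face an infection or injected effectors. Lipopolysaccharide, flagellin, vesicles and host cytokines will get through, but there is no good reason to expect them to block the nuclease or ligase. They bear on what causes the activation, which is a separate matter from whether you can measure it. The same goes for glucose depletion in spent medium, which might raise the mock baseline somewhat but is unlikely to saturate splicing.

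Timing deserves a little more thought, because splicing can subside as cells adapt, and an overnight harvest may miss the peak. Here the medium stays on the recipients throughout, and resting cells contain little spliced transcript, so even moderate continuing activity should show. IRE1 can also degrade other RNAs and signal through JNK, but nothing described suggests that it would do so while sparing its preferred substrate. A change in total XBP1 transcription could alter the size of the signal, though it is unlikely to cancel it. Validated primers and four independent comparisons are reasonable for detecting such a response.

Expect spliced XBP1 to rise measurably relative to recipients of mock medium, probably by less than it would with a chemical ER stressor. I am fairly confident of that, given that IRE1 is activated. It is a usable routine readout, and I would run the qRT-PCR as planned.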